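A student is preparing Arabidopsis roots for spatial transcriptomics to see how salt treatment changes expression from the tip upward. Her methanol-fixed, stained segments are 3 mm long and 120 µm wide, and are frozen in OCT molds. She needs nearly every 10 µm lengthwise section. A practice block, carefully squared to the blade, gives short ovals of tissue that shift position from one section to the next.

Question 1. Why does she get moving ovals?

The root froze at an angle inside the block, which squaring the face cannot correct. Full-length sections number about (diameter − length × tan tilt)/thickness. She could get twelve from a level root, but none at about 2.3°.

Question 2. How should she prepare the next root?

She should re-embed it on a surface made by the blade. She cuts a blank OCT bed flat on the chuck, locks the head and marks the chuck's rotation. Working cold, she strips the old OCT from the root and lays it down so that it touches everywhere. She covers it with chilled OCT and freezes it promptly, keeping the bed solid. Then she retracts the head, reseats the chuck at the mark, lets it equilibrate and collects from the first tissue.

Question 3. How can she tell whether it worked?

The tip and base should emerge within a few cuts of each other. RNA preservation cannot be assumed for roots, so she should also compare integrity numbers from spare segments processed each way.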